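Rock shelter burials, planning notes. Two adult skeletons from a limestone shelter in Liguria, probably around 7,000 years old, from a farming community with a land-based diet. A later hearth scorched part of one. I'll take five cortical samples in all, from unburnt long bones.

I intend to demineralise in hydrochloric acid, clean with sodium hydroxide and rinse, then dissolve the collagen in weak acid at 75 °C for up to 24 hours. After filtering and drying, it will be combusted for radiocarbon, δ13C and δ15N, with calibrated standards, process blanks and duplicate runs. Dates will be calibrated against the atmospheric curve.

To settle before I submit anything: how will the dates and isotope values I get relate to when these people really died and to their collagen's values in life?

The dates should track the deaths, and the isotopes should match life values. A terrestrial diet suits the atmospheric curve, and unburnt bone avoids the hearth damage.

Severe collagen decay could undo this, but 7,000 years in a temperate limestone shelter is well within collagen's usual survival. Partial loss mainly lowers yield and barely shifts isotope ratios, while acid and alkali remove carbonate and humics. Routine yield (above roughly 1%) and atomic C:N (2.9–3.6) would flag a poor extract.

I expect the straightforward reading to hold. Calibrated ranges should cover the deaths, with collagen turnover adding only a decade or two of age, and δ13C and δ15N should match life values within a few tenths per mil.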